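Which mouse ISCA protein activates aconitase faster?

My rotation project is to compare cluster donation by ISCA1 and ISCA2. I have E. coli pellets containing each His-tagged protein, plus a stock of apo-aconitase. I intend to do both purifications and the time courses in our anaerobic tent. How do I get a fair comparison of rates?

Best answer: First secure intact donors by choosing each purification atmosphere separately. ISCA2 purifies well anaerobically, but ISCA1 can precipitate that way while keeping transferable [2Fe–2S] in air. Labs disagree, so try both atmospheres on a split pellet with matched buffers.

Look at spectra before yields, since oxygen can alter a cluster that stays bound. Different spectra favor the tent. Matching spectra let you pick the better recovery of soluble, loaded donor. If only air succeeds, establish cluster type independently, for instance by whole-cell Mössbauer. Then measure both rates anaerobically, with DTT and equal cluster concentrations.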